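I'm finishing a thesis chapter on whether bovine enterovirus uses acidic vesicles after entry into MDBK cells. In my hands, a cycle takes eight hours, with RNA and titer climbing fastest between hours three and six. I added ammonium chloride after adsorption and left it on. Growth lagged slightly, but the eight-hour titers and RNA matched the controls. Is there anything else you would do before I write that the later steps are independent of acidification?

Yes, change when the drug goes in. So far, you can say only that final yield was unchanged on one schedule. The identical dose, first applied while the virus is multiplying fastest, can sharply reduce titer, RNA and new capsids. The reason is unsettled, as is how widely this happens.

1. Start separate dishes directly after adsorption and at hours two, three, four, five, six and seven. This series matters most.
2. Pair each with a drug-free medium change, save a sample at addition, and harvest at hour eight.
3. Graph log10(treated/control) for RNA and titer by starting hour. A value of −1 means a tenfold reduction.
4. Measure vesicle pH under both early and late dosing. Acidity returning only after long exposure would suggest that the cells compensate.
5. If a window appears, repeat it with bafilomycin and check viral protein synthesis before blaming assembly.

Your lag could reflect slower entry. Test that by binding virus in the cold, warming briefly with drug and washing it out. Write "independent" only if the timed doses also leave yield intact while neutralizing the vesicles.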